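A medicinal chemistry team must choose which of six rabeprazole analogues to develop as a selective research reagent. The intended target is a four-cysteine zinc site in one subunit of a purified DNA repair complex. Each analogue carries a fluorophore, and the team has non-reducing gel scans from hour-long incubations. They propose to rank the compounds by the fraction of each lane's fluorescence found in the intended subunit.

These probes attach through exchangeable disulfides, so a gel records where label ended up, which may differ from where it first reacted.

Let A be the label captured by the target, B the label captured directly by partners, T the amount transferred to partners and R the amount released from the target. The observed fraction is (A − T − R)/(A + B − R). A perfectly selective compound, with B equal to zero, can therefore rank poorly.

Both T and R grow with time and available thiols, and a final quench reverses neither. It follows that thiols must be capped beforehand and exposure kept short. N-ethylmaleimide (NEM) permits this because zinc ligands largely resist it yet continue capturing probe.

Treat reductant-free complex with 20 mM NEM for 10 minutes, introduce each analogue at 1 µM without washing, and denature without reductant after 2.5 minutes. The supporting evidence is sparse, so titrate NEM at 0, 1, 10 and 50 mM and take the minimum giving sharp, selective bands.

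Compare the compounds qualitatively. NEM destroys some zinc sites and hides direct reactions at free cysteines, so occupancy and overall selectivity need separate measurements.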